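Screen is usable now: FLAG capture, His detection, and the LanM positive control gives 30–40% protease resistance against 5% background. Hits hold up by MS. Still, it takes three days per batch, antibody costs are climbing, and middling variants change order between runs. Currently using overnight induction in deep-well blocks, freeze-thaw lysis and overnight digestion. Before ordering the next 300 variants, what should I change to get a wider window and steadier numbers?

I'd first replace the overnight digestion with a short, titrated one. Long digests can erode the cyclized signal and magnify differences between wells, so this could improve both the window and the schedule.

Run the positive control and a noncyclizable version across five threefold protease dilutions for 30 minutes, one hour and three hours. Choose the mildest condition that brings the negative to background, and stop it with a suitable inhibitor. Also check the undigested positive by MS with NEM labeling. If only about 40% is cyclized, digestion isn't your ceiling, and you should try longer induction at 18 °C or more LanM relative to precursor. If conversion stays low, compare an HA-tagged control before committing the library to FLAG. The highly charged FLAG tag can hinder ProcM when near the ring, though your enzyme may tolerate it well. If the control is mostly cyclized but the signal stays low, check for cleavage sites outside the ring between the tags.

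Then I'd make these changes:

- Split every lysate into digested and mock-digested wells on the same plate, and rank by their ratio. Use a dilution series to ensure both are in the linear range, since saturated capture distorts rankings.
- Replace freeze-thaw alone with lysozyme, nuclease and a mild detergent compatible with the protease, then clarify. Uneven lysis changes both peptide and competing protein levels.
- Inoculate from saturated starters, use breathable seals and keep cultures to about 0.5 mL in 2 mL wells. Autoinduction medium removes the timing variable, provided your control modifies well in it.
- Titrate both antibodies downward together. Half-area or 384-well plates cut consumption further, and an HRP-conjugated anti-His saves a step if you use a secondary now.
- Scatter at least four positive and four negative wells across each plate, and normalize to them.

Before ordering, run about 20 existing variants from independent cultures on two days. A Z′ above 0.5 and consistent high, middle and low groups are good enough to proceed. Closely matched variants will still swap places, so treat them as ties and let MS settle the ones that matter.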